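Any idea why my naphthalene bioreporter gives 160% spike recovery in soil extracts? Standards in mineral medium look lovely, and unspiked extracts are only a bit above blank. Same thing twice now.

My best bet is that the extract makes the cells give more signal per unit of naphthalene than mineral medium does. Soil carbon and nutrients can boost a starved reporter considerably, especially an energy-dependent lux one. That multiplies the induced response, so unspiked extracts can still sit near blank.

There are three causes worth considering, likeliest first:

- The cells are more active or more numerous in extract. Compare final ODs and run a constitutive version of the reporter in both matrices. If that also rises about 1.6-fold, use it to correct the signal. A shorter incubation and a little non-repressing carbon source in every vial, such as pyruvate, may close the gap.
- Your standards are losing naphthalene. A constant fractional loss to headspace or plastic still gives a lovely curve, while dissolved organic matter can help retain it in extracts. Use glass vials with PTFE-lined caps and equal headspace, spike last and cap immediately.
- Solvent or surfactant from the extraction is increasing availability. If you use either, match its final concentration in the standards, keeping solvent at or below about 1%.

Next run, take one stock and prepare a zero plus three or four spike levels in mineral medium, neat extract and fivefold diluted extract, all within the linear range. Include a parallel salicylate series if yours is a NahR reporter, since salicylate induces it without evaporating. If extract boosts both responses, the cause is physiological. That is possible even with a flat constitutive control, since a soil compound that induces nothing alone might still alter the inducer's uptake or metabolism. If extract boosts only naphthalene, look first at losses or availability. HPLC or GC on cell-free vials at the start and end will show any loss.

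If dilution brings recovery within roughly 80 to 120% and leaves enough signal, simply dilute. Your unspiked samples are already near blank, though, so standard addition for each soil is probably the better fallback. Subtract an uninduced matrix background, ideally from comparable clean soil, and confirm a few by GC-MS before calling that small signal naphthalene.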